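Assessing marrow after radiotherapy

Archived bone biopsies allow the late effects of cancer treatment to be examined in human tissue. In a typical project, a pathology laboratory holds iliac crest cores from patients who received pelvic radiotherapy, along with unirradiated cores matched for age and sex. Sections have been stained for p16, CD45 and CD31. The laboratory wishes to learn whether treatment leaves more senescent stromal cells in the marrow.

The customary approach counts p16-positive cells lacking blood and endothelial markers as stroma, but adipocytes meet that definition too. Irradiated marrow often becomes fatty, and an adipocyte nucleus pressed against its lipid droplet resembles a stromal nucleus. The count can therefore climb without any change in the remaining stroma.

Stain p16 alongside perilipin and a stromal marker validated for human tissue, such as LepR or CD271. Assign nuclei in z-stacks to adipocytes, perilipin-negative stroma, or other cells. For each patient and category, record total cells (N) and positive cells (P) per marrow area. The category's share of the signal is P divided by all positives, and its rate is P/N. Compare both N and the rate with the matched cores. Only a raised rate within stroma supports increased stromal senescence, and it does not prove loss of function. Transcript measurements on sorted aspirates are no substitute, since most mature adipocytes are lost.

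Evidence that adipocytes dominate the signal comes from a single mouse injury model. Their share in irradiated human marrow must be measured directly.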